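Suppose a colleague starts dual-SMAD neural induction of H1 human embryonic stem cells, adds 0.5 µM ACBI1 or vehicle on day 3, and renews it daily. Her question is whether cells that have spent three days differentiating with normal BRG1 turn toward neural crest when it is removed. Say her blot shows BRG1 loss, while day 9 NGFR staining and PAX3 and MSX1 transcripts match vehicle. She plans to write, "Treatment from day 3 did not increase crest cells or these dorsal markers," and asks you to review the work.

Her design fits her question, and the sentence can stand.

A negative result with this compound misleads when someone wants to know whether BRG1 loss can shift fate during neural induction at all. In H1 monolayers, crest cells and raised PAX3 and MSX1 require depletion in an early window spanning the onset of induction. Dosing from day 0 or later misses them, even though ACBI1 removes the protein quickly. For that broader question, she would begin 24 hours before induction and continue dosing afterward.

She is asking, however, about cells that have already differentiated for three days with their BRG1 intact. Adding the degrader any earlier would do away with the very cells she means to study. Day 3 is therefore the correct start, and vehicle added on the same schedule is the correct control. Her blot shows that the compound worked, and her wording ties the conclusion to the period she treated.

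Approve the experiment as it is, and have her report that ACBI1 from day 3 left these readouts at control levels.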